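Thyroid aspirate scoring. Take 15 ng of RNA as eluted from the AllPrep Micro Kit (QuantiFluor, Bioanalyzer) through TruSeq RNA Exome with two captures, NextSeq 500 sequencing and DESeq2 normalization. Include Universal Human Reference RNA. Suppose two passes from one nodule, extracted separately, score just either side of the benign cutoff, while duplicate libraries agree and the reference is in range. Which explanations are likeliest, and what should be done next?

Your agreeing duplicates and in-range reference argue against a library or sequencing fault, placing any reproducible difference in the passes or their extraction. Separate passes collect different proportions of follicular cells, lymphocytes and blood, and near a cutoff a tiny shift changes the call.

I did consider residual genomic DNA, since exome probes can capture it and neither control would expose it. However, AllPrep removes most DNA on its first column, and the stranded library chemistry converts long DNA poorly. It would probably take substantial, unequal carryover, such as from an overloaded column, to rival sampling variation, and nothing here suggests that. Unequal degradation is also possible, but capture tolerates it fairly well, and your Bioanalyzer traces would show a large difference.

The likeliest explanation is a borderline nodule with ordinary sampling and extraction variation. Compare the score gap with the assay's established between-pass variability, and check the existing traces and cell-type markers. DNase treatment and a rerun are warranted only if you see high molecular weight material or excess wrong-strand reads. Otherwise, report the result as borderline and discordant, and let cytology and ultrasound guide repeat aspiration or further management.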